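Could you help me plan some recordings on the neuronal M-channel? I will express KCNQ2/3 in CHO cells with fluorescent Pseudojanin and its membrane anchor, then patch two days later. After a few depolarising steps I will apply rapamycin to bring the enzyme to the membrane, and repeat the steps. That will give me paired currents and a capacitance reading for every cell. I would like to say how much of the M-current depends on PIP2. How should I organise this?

First find out whether cells carrying the active enzyme have less current than cells carrying a catalytically dead one, with no rapamycin on either. Pseudojanin and its anchor nearly eliminate KCNQ1/KCNE1 current in CHO and HEK293 cells before recruitment. Dividing each cell's final current by its starting current cannot reveal such a loss, because both readings come after it. Laboratories differ in what they find, and the effect isn't established for KCNQ2/3, so you need your own measurement.

1. Set up three groups expressing the channel. Give one active enzyme and anchor, another dead enzyme and anchor, and the third neither. Keep DNA dose and expression time identical in the first two.
2. Choose cells by fluorescence, and keep them however small their current is. Insisting on a good M-current would remove the cells most affected.
3. Record without rapamycin at the same interval after break-in every time. Two minutes is suitable.
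4. Measure the current at the end of the pulse and in the tail. Divide each by that cell's capacitance to obtain pA/pF.
5. Compare these densities across the groups. Active against dead shows what enzyme activity has done, and the channel-only group shows the current without either construct.

If the active group leaves you too little to record, you could try expressing the enzyme at a lower level or for less time, or consider a voltage-sensitive phosphatase. None of these is a proven cure, so any change means repeating the comparison.

If active and dead densities agree, apply rapamycin and compare the after/before ratios with those of dead-enzyme cells recorded over the same period. If the active density is lower, report that deficit, and present the rapamycin response as applying only to the M-current that was left.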